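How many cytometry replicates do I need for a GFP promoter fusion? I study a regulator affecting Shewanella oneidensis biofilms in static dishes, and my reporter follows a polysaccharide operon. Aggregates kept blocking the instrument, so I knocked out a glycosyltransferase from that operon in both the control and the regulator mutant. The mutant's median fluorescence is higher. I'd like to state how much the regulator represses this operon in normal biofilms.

**Best answer:** Measure a pair with the glycosyltransferase intact before adding replicates. A shared knockout cancels only if it doesn't interact with your regulator mutation. Otherwise, it can turn almost no effect into roughly twofold, reproducibly, on any instrument. Grow all four strains in your static dishes, disperse them thoroughly, and confirm by microscopy that you have single cells. Report the intact pair's fluorescence ratio with a confidence interval. Use the knockout pair to test for interaction, by two-way ANOVA on log culture medians. Evidence for this distortion is thin, so that test may well clear your strains.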